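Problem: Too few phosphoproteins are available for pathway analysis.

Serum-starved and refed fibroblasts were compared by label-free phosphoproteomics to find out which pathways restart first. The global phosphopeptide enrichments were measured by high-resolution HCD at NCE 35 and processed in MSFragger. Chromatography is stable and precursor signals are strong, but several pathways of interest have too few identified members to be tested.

Check whether phosphate is listed as a variable modification, and remove it even if offsets are also enabled. Serine and threonine mostly lose phosphate at this energy, so intact forms add little evidence. Search again in labile mode, covering up to three phosphates with STY offsets of 0, 79.96633, 159.93266 and 239.89899, delta mass localization and a −18.01056 fragment remainder. Compared with combining both approaches, expect around 15% more matches (a few percent for TMT, and none near NCE 25), though fewer new peptides. Localize with PTMProphet's lability mode, then retest the pathways.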